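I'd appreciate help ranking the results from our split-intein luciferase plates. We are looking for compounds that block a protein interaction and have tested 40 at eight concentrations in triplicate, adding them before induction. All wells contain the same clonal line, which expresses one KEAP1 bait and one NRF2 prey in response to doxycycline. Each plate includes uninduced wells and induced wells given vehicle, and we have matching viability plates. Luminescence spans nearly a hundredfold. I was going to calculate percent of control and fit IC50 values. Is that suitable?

Yes, that is suitable. Extra background calibration matters when you rank different protein pairs whose expression varies widely. There, background may rise less than proportionally with the product of the bait and prey tag-only signals, so dividing by that product overcorrects, and you need a line fitted to non-interacting pairs.

Your wells all contain one fixed pair in one clonal line. There are no differences between constructs to correct, and your uninduced and vehicle wells already define the scale.

1. Inspect the controls on each plate. Induced vehicle wells should be consistent and clearly separated from uninduced wells, without strong edge or row effects.
2. Calculate the mean uninduced signal, U, and the mean induced vehicle signal, V, separately for each plate.
3. Convert each reading S to percent of control, using y = 100 × (S − U)/(V − U).
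4. For each compound, fit y = bottom + (top − bottom)/(1 + (c/IC50)^h), where c is concentration and h is the Hill slope. Keep the replicate points visible when you inspect the curve.
5. Rank compounds by IC50, reporting its confidence interval and the maximum inhibition alongside it. If inhibition is weak or the curve has no defined lower plateau, report a bound or the effect at the highest dose instead of extrapolating.
6. Compare each curve with its viability data. Flag compounds whose luminescence falls at the same concentrations that harm the cells.
7. Test the leaders against intact luciferase and check bait and prey levels by immunoblot. A compound can reduce light by inhibiting the reporter or lowering expression. An unrelated interacting pair with the same tags helps reveal interference with splicing.
8. Repeat the promising curves on another day and confirm them with an independent binding assay.

You can calculate the initial ranking from the plates you already have.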